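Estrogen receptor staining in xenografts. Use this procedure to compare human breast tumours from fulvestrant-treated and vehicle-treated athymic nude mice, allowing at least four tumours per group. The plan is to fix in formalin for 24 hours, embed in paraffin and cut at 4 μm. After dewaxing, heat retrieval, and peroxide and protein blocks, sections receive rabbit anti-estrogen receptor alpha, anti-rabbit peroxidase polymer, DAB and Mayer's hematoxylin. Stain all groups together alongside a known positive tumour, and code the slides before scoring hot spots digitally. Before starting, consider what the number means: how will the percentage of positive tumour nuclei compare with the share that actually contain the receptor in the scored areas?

The percentage of positive tumour nuclei should approximate the share containing appreciable receptor in the scored areas. Fulvestrant promotes receptor degradation, so treated tumours should show fewer positive nuclei and weaker staining than vehicle tumours.

The count would run high if the detection reagents deposited DAB in nuclei independently of the primary antibody. Host immunoglobulin is a natural suspect in a xenograft, since nude mice still have B cells and make antibody. To inflate this score, however, it would have to be recognised by the polymer and appear over tumour nuclei. The polymer here is directed against rabbit immunoglobulin, and any slight cross-reaction with mouse would lie mainly in vessels, stroma and necrotic tissue. Endogenous peroxidase is blocked, and polymer detection avoids endogenous biotin. None of these is a credible source of nuclear staining in viable tumour cells.

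Fixation for 24 hours followed by heat retrieval suits this antigen, and the positive tumour will reveal a failed run. As with any stain, nuclei holding only traces of receptor will fall below the cutoff, so apply the same threshold to every coded slide.

The straightforward reading therefore holds. Report the score as a good estimate of the share of tumour nuclei with detectable receptor in the hot spots, and read a fall with fulvestrant as real receptor loss in those areas.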